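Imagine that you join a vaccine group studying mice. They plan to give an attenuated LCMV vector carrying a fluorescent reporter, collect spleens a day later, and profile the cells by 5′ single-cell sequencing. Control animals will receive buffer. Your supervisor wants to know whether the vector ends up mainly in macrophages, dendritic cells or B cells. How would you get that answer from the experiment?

A hurried analysis would report no vector in any cell, because the ordinary mouse reference has no viral genes to count. Someone would then recall that arenavirus RNA lacks a poly(A) tail, blame the oligo-dT primer, and abandon libraries that might be perfectly usable.

But oligo-dT does detect this RNA in cultured human blood cells. With GEM-X 5′ chemistry, about a third of monocytes are positive a day after receiving one infectious unit per cell. For a mouse spleen, that is a reason to try the standard kit and check it.

So add the four viral genes and the reporter to the reference, sequence at least 30,000 reads per cell, and calculate the share of each cell type with any vector gene detected. Buffer controls should be negative. Look for free RNA in the vaccinated animals' empty droplets and lymphocytes, and compare your fractions with reporter flow cytometry on the same spleens. Remember that a positive macrophage may simply have eaten particles.

Custom primers might detect more, but begin with the unmodified kit and that flow comparison.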